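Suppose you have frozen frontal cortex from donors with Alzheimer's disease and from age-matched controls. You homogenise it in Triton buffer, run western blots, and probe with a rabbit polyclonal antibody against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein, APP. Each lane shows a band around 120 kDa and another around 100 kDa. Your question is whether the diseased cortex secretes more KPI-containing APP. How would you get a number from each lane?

Don't add the bands together. The lower one can go unrecognised by both sAPPα and sAPPβ antibodies, and may be immature APP or its relative APLP2. Evidence is limited, so check your own extracts. Co-stain with cleavage-specific anti-sAPPα in a second colour, run anti-sAPPβ alongside, and measure only the upper KPI band that aligns with their upper signals. Now remember your Triton, which also extracts full-length APP. That can sit in the same band, so call your number pooled APP-KPI. To claim secretion, you need the cleavage-specific signals themselves to rise.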